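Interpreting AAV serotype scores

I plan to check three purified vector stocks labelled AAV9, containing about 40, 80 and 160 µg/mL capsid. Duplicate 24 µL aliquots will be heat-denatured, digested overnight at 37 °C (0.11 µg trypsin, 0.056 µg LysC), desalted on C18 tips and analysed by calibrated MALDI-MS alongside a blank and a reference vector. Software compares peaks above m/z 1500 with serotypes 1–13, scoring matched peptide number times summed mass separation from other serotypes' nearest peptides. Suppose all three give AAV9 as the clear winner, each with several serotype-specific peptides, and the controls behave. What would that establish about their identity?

Let's imagine that we called all three AAV9, the blank and reference looked fine, and the call later proved wrong. Where could that have happened?

We might first suspect the loading, since one reference cannot represent every input. Our aliquots hold about 1, 2 and 4 µg of capsid, giving trypsin-to-protein ratios of roughly 1:9 to 1:35, all comfortable for an overnight digest. Even the lowest contains roughly 15 pmol of capsid subunits, ample for MALDI, while the highest is around the capacity of a small C18 tip. We might lose weak peaks or gain a few stray matches, but changing the call would require losing the AAV9 peptides and gaining a coherent set from another serotype. A fourfold range is very unlikely to do that, and several specific peptides in every stock show that the signal was sufficient.

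Next we work back to the library, which can only choose among the sequences it contains. An engineered AAV9 derivative with a short insertion or point substitution would share nearly all its peptides with AAV9 and could win just as clearly. Likewise, a small admixture of another serotype might go undetected. Our controls would see neither, but both require a mix-up or contamination that nothing here suggests. If such derivatives are made in the same facility, we should inspect the peptide spanning the altered site.

So we can take the result as good confirmation that all three stocks contain AAV9 as their predominant capsid type, among serotypes 1–13, in agreement with their labels. The concentration differences do not undermine that call, although we should not read the scores as measures of amount or purity. The result concerns the capsid, so the packaged genome, the proportion of full particles and potency would each need their own assay.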